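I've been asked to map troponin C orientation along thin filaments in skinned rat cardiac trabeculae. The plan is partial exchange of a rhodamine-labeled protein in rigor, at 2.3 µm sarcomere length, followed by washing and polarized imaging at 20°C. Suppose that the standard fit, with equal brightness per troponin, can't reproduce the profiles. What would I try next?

That fit assumes that a diffusing molecule finds sites in tight spaces as readily as sites in the open. Where it doesn't, the enclosed ones get undercounted. I remember that an enzyme used to cut DNA in fixed tissue does badly once sections exceed about 10 µm, possibly because it penetrates poorly.

My diffusing molecule is troponin C, and my tight space is the overlap region, packed with attached myosin heads. I'd be crediting that region with too much label and the I-band with too little, and might invent a structural difference to explain the mismatch.

In rabbit psoas, troponin C exchanged in rigor can end up concentrated in the I-band, probably because it gets in more easily outside overlap. Labs don't all agree, and for heart muscle I can only suspect it. So I'd measure the point spread function, refit with separate I-band and overlap densities, and see whether that beats the uniform model, starting nonspecific binding at 10%. I'd take structure from P2, the intensity-normalized order parameter, weighting the blur by those densities. Finally, I'd check whether P2 is level in relaxed trabeculae despite uneven brightness, as it is in psoas, bearing in mind that heart muscle could have real zonal differences.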